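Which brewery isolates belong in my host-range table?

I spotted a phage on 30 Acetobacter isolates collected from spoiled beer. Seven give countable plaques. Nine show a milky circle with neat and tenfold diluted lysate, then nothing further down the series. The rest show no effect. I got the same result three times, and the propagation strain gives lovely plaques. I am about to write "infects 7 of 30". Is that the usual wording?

Test whether the phage titre rises in broth on each of those nine isolates before you settle on a number. A plaque only appears if successive infections spread through the agar before the lawn matures, and a phage can fail at that while still reproducing. Milky circles can also come from lysis from without, abortive infection, depolymerases or bacteriocins. Neither your repeats nor your good control plaques separate these possibilities.

1. Record the isolates as plaques, zone only or no effect. Give efficiency of plating only for the seven with plaques, which need no follow-up.
2. Grow each of the nine to exponential phase, add about 0.1 phage per cell and measure the starting titre. The low dose limits lysis from without and makes progeny easy to see above the input.
3. Shake for 24 hours at your normal growth temperature. Include phage in sterile medium, phage with the propagation strain, and each isolate alone to catch resident phages.
4. Remove the cells and titrate on the propagation strain, since you know plaques form there.
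5. Work out log10(final titre / starting titre) for at least two independent experiments, each in duplicate. Accept a reproducible rise larger than your titration error and any change in sterile medium. Repeat anything marginal.
6. Label each isolate "amplified in broth without forming plaques" or "no amplification detected under these conditions". Add the first group to your seven, saying which assay identified them.

Probably only a minority will amplify, although a rise can reach a thousandfold or so. Evidence on how often this happens is thin and may not carry over to Acetobacter, so let your own cultures decide. If you cannot run them, report seven confirmed hosts and nine of undetermined status. Any claim that the phage suppresses these spoilage bacteria would need separate killing curves.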